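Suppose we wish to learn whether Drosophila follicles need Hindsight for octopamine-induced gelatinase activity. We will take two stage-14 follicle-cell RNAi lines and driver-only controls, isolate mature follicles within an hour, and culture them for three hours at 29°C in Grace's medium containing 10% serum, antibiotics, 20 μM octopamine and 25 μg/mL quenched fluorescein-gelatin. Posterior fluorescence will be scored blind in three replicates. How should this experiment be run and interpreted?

Quenched gelatin fluoresces when cleaved, so a bright posterior cap marks local gelatinase activity, which in mature follicles comes mainly from Mmp2. Serum contains both gelatinases and protease inhibitors, which might seem to spoil the readout. However, every genotype shares the same medium, and dissolved enzymes would give a diffuse glow that is easily distinguished from a cap. As long as control follicles respond to octopamine, serum will not change the comparison.

Select undamaged stage-14 follicles with a complete follicle-cell layer, and split each genotype between octopamine and vehicle, using roughly 25–30 follicles per well. Run all genotypes together, rinse after three hours, and image at fixed settings. Record the fraction with posterior fluorescence, treating each independent culture as one replicate.

Octopamine should raise that fraction well above vehicle in controls. A normal rise despite confirmed knockdown would argue against a requirement, while a defect in only one line could reflect unequal knockdown or an off-target effect. If both lines markedly blunt the rise, conclude that follicle cells need Hindsight for octopamine-induced gelatinase activity.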